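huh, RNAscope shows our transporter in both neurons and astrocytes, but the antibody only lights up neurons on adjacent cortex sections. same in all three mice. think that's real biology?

It could be, but I'd first suspect that the antibody is missing astrocytic protein. Astrocytes spread their transporters over very fine processes, so real staining can look like neuropil background beside bright neuronal cell bodies. Three mice show that it's reproducible, but a detection problem would repeat too.

Check first that the RNA really is astrocytic. In your existing images, look for several dots per marker-positive cell in single optical planes, well above the negative probe, since neighbouring neurons can contribute stray dots. Then co-stain the protein with GLT-1 or GLAST, as GFAP misses most of a cortical astrocyte, and compare with and without antigen retrieval. Fixation may hide an epitope in one cell type and spare it in another, so bright neurons don't prove that the stain works in astrocytes. Also look up whether the probe detects isoforms that lack your antibody's epitope.

The most useful next test is a second antibody against a different region, ideally with knockout tissue to show whether the haze is specific. If that also sees only neurons, and a blot of sorted astrocytes agrees, I'd start believing that they make the transcript but keep little protein.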